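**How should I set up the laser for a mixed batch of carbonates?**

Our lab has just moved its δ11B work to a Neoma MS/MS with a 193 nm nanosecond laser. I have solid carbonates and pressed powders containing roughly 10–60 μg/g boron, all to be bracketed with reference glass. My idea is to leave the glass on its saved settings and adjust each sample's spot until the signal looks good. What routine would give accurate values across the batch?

**Best answer**

Use one beam diameter for the glass and every sample, keeping any difference within 10 μm. Fluence, repetition rate and ablation mode should also be identical.

Adjusting spots individually would give your weakest samples the widest beams. On your kind of system, carbonate δ11B climbs once the sample beam outgrows the standard's. Older instruments and plasma-loading models would lead you to expect a drop. Also resist shrinking the spot on pressed powders to balance the mass removed. Equal diameters remain the better choice even at about twice the ablation rate of glass.

Set up the rest like this.

1. Let the sample with the least boron decide the shared diameter. Around 40 mV of 11B on 10^11 Ω amplifiers usually gives precision better than 1‰ and needs roughly 10 μg/g boron. Start within 50–80 μm at 4.5 J/cm² and 12 Hz. If you go wider, take the glass with you and recheck accuracy.
2. See how your own system responds, in a session that can resolve shifts below 1‰. Fix the glass beam and measure a homogeneous carbonate three times each at smaller, equal and larger diameters. Plot bias(d) = δ11B(d) − δ11B(matched diameter) against (d/d_standard)². Expect a noisier but roughly level trend below one and a climb above it.
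3. Repeat that test with shallow transects. If the climb persists, down-hole fractionation is an unlikely explanation.
4. Test accuracy separately with secondary standards spanning your textures and B/Ca range. Measured minus accepted values should sit within combined uncertainty and be independent of signal and B/Ca.
5. Clean the skimmer cone between sessions, since deposits add their own bias.

Don't turn the plot into a general correction, because its slope changes with material and mode. The evidence is thin and the cause unconfirmed, so recheck direction and magnitude whenever the laser, tuning or spectrometer changes.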